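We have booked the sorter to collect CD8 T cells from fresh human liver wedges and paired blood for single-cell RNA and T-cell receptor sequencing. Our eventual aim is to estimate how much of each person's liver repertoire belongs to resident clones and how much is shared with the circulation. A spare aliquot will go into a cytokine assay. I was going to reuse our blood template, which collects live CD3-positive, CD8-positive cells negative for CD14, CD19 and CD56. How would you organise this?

Change the sort gate first, because sequencing cannot recover cells sent to waste. Liver CD8 T cells can bear CD14, apparently through myeloid contact, and this subset is rich in residency markers and cytokine producers. Your template might discard around a tenth of the CD8 cells, and over two fifths in some people. That could make the repertoire look less resident, to a different degree in each donor.

1. Assign CD14 a clean channel of its own. Use Fc block and, preferably, an Fc-silenced recombinant antibody.
2. Restrict the dump to CD19 and optionally CD66b. Keep CD56-positive T cells. Avoid excluding on HLA-DR, CD36, TLR2 or TLR4, which would remove the same subset.
3. Draw a lymphocyte scatter gate and stringent singlet gates. Continue through live, CD45-positive, dump-negative, CD3-positive and CD8-positive cells, removing CD4-positive cells if you can. Collect this whole population.
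4. View CD14 afterwards, placing the threshold with a fluorescence-minus-one or isotype control. Record the total and both subsets, and index sort if you use plates.
5. Check for monocyte conjugates. Positive events should resemble other CD8 cells in size, CD45 and T-cell receptor intensity, and should be rare in blood. Imaging cytometry helps. Missing CD14 transcripts are no cause for rejection, since borrowed protein requires no RNA.
6. Record the fresh CD14-positive fraction, f, which is the share a CD14 dump would lose. If p and q are the cytokine-positive proportions of the positive and negative subsets, report fp + (1 − f)q. A dump would read lower by f(p − q). Show unstimulated values as well, to preserve evidence of constitutive production.

Experience varies among laboratories, and uptake during processing has not been excluded. Measure f in your own wedges, and keep donor age, dissociation conditions and any freezing with the results. Then calculate clonal sharing from the complete CD8 population.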